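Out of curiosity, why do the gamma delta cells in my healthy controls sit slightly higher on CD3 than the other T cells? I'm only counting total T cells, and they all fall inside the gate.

That's normal. Gamma delta cells commonly stain a little brighter for CD3, usually attributed to their carrying more receptor/CD3 complexes on the surface than alpha beta cells. The complexes also differ in arrangement and glycosylation, which can affect antibody binding, so the size of the shift varies with the CD3 clone. They belong in your total T-cell count, so your gate is fine as it is.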